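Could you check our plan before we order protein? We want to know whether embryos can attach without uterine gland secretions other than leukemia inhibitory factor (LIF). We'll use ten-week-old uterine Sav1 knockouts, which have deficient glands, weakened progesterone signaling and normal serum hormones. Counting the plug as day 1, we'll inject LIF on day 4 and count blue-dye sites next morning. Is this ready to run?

Not until you reconsider testing an impaired animal on a healthy animal's timetable. A single early test gives the same blank for "slow" as for "unable". Toxoplasma parasites with faulty mitochondrial DNA repair, for instance, can survive atovaquone yet clear patches of host cells so slowly that the usual count declares them dead.

Your slow process is progesterone priming, which LIF needs in order to act. Expect day 4 dosing to fail, and to persuade you wrongly that attachment requires some other secretion.

These uteri become receptive about a day late. Give 50 µg LIF intraperitoneally at 09:00 on day 5, and collect on day 6 alongside vehicle-treated mutants. Attachment should return, though decidualization may remain poor. Before blaming that on the glands, test longer priming through induced diapause in both genotypes: ovariectomize on the morning of day 4, give 2 mg progesterone daily from day 5, add 25 ng estradiol plus LIF on day 9, and examine decidua on days 11 and 13.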